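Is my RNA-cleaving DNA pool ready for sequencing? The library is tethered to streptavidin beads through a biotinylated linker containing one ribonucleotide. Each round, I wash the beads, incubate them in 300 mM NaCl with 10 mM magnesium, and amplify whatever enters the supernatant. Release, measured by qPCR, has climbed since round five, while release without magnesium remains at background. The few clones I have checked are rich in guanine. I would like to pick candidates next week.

Go ahead and sequence the pool, then assay the leading candidates individually as usual. Rising, magnesium-dependent release is reasonable evidence that you are enriching catalysts. Guanine-rich clones would be worrying if you recovered survivors by cutting a band from a urea gel, because salt carried into the loading buffer can fold intact strands so that they run with the shorter product. You collect and measure DNA released from beads, so gel mobility never decides which molecules survive. That artifact gives you no reason to change your workup or repeat any rounds.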